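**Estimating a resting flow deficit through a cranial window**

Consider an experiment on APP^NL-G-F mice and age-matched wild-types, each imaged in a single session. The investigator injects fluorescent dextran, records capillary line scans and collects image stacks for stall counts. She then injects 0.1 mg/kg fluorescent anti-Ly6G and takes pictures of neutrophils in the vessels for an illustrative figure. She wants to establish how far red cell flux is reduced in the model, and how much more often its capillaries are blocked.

Compare the genotypes directly, and report the difference as the untreated deficit. The order of this experiment makes the ordinary analysis valid.

Extra care is needed when flow is measured after anti-Ly6G has entered the circulation. Even a non-depleting labelling dose can improve flow in amyloid mice, probably because neutrophils adhere less firmly to vessel walls. Wild-types have few stalls to relieve, so the deficit can shrink despite equal dosing. Here, however, every line scan and stall stack was acquired before the injection, and no mouse had an earlier session. The antibody cannot have influenced those records.

The analysis has five steps.

1. Code the files so that the analyst does not know the genotype, and apply the same vessel selection rules throughout.
2. Obtain red cell flux from each line scan by counting the cells that pass per second. Average the vessels within each mouse.
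3. Score stalls as stationary shadows in the labelled plasma, using one duration threshold for all stacks. Divide the number of stalled capillaries by the number examined in that mouse.
4. Calculate the fractional flux deficit as 1 − (model mean)/(wild-type mean), and calculate the difference in stalled fraction. Give confidence intervals with the mouse as the unit of replication, since vessels from one animal are not independent.
5. State in the methods that both measurements preceded antibody injection. Apply no correction, and present the later pictures as illustrations of cell identity.

No calibration cohort is required for these conclusions. If a later project draws its numbers from recordings made after labelling, the question will need revisiting. Evidence for the low-dose effect is sparse and is not consistent across laboratories, so that project should check it by following flow across the injection in both genotypes, with vehicle controls.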